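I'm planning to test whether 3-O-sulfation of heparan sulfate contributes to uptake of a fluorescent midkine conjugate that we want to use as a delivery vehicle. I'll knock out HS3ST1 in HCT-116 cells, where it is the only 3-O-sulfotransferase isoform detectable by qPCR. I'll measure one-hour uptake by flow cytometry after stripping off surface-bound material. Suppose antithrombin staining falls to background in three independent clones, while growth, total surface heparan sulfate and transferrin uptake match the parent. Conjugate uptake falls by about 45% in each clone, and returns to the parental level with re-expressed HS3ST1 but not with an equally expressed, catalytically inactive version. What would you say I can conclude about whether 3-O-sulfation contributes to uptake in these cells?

The claim at stake is modest: that 3-O-sulfation contributes to uptake of this conjugate in HCT-116 cells. HS3ST1 is the only detectable isoform, and losing antithrombin staining shows that the knockout removes the modification this enzyme is known for making.

Antithrombin recognises one particular 3-O-sulfated structure, so it could miss sites made by other isoforms. That would matter if uptake had stayed unchanged, or if I wanted to call the remaining uptake independent of 3-O-sulfation. Here uptake falls, and any surviving sites would tend to make me underestimate the contribution.

A clonal accident or off-target edit is a poor explanation, because three independent clones agree and re-expression restores uptake. The protein might have a role unrelated to catalysis, but the equally expressed inactive version fails to rescue, which ties the effect to sulfate transfer.

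Midkine is basic and binds heparan sulfate broadly, so having fewer chains could lower uptake without any special role for this modification. Total surface heparan sulfate is unchanged, however. Normal growth and transferrin uptake also argue against sick cells or a general endocytic defect. Transferrin reports only the clathrin route, but a change in proteoglycan trafficking caused by losing 3-O-sulfation would still be a contribution to uptake.

Flow cytometry can mistake bound material for internalised material, which the stripping step addresses. For leftover surface signal to explain the result, it would have to make up nearly half the parental fluorescence, and nothing here suggests such a failure. The label could alter how midkine behaves, but the conjugate is itself the intended vehicle.

I would conclude, with high confidence, that HS3ST1-dependent 3-O-sulfation contributes to uptake of the conjugate in these cells, and that removing it lowers one-hour uptake by about 45% under these conditions. No further control is needed for that statement. I would word it as a contribution to uptake, since the experiment does not establish that midkine directly contacts the 3-O-sulfate group or that the internalised conjugate reaches the cytosol.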